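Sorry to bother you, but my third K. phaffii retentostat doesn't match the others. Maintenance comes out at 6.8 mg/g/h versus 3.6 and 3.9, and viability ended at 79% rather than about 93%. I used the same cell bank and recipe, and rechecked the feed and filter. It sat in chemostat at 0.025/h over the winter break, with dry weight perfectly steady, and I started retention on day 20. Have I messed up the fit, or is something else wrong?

Your fit is probably fine, since it can't explain the lower viability. In order, I'd consider these:

1. The long chemostat is the likeliest cause, assuming your others were shorter. Twenty days is 12 volume changes, and holding K. phaffii that long at 0.025/h can raise maintenance and lower viability on retention, even with steady dry weight. The mechanism and safe limit are uncertain. Compare saved cells with the bank for pseudohyphae, colony morphology and starvation survival, though normal results won't rule it out.
2. Something drifted over the break. Check the pH, temperature and DO logs, and verify the probes independently.
3. Dead cells were handled differently in the fit. Refit all three identically using viable biomass, though this is unlikely to close a 1.8-fold gap.

I'd rerun from a fresh vial, matching the earlier chemostat length and freezing a sample at the switch. About seven volume changes (12 days) is a sensible working limit, so inoculate later if a break would delay the switch. Report this run separately with its history. If the repeat is also high, suspect the vessel.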